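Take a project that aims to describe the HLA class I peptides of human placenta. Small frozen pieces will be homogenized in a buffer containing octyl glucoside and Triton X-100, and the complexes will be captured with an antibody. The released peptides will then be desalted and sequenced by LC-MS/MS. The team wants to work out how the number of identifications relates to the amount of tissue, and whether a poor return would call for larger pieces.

The detergent in the homogenization buffer is the important detail. Identifications depend on how much peptide is present, how well it ionizes and how often it is selected for fragmentation. Detergents and polymers reduce the last two, so a low count does not establish a shortage of tissue.

C18 retains hydrophobic molecules, and therefore delivers these contaminants together with the peptides. Separating them requires a different property. In concentrated acetonitrile, the hydrophilic sorbent polyhydroxyethyl aspartamide (PHEA) retains peptides while the contaminants wash through. Adding water releases the peptides.

The steps follow from this. Equilibrate a rinsed 10 µl PHEA tip twice with 90% acetonitrile, 20 mM ammonium formate, pH 3. Dissolve dried peptides in 10 µl of 200 mM ammonium formate, add 90 µl acetonitrile and load. Wash with 100 µl equilibration solvent, then elute twice with 100 µl of 50% acetonitrile, 0.2% acetic acid.

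Heavily contaminated cell-line preparations gain about threefold over C18, while for tissue the benefit is unmeasured. Start the placental samples on PHEA. If counts stay low and detergent peaks or 44 Da ladders overlap the peptides, pass the remainder through a fresh tip before cutting larger pieces.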